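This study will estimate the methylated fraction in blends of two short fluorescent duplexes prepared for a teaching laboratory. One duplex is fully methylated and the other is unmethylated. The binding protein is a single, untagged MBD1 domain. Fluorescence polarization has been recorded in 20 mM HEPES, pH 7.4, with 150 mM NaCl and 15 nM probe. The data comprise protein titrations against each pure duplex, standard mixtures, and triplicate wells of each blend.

The analysis will use the data as collected at 150 mM NaCl. That salt level becomes a problem with GST fusions of three tandem MBD1 domains, which lose essentially all methylation preference, probably through stronger nonspecific electrostatic binding. Such fusions call for about 400 mM NaCl and 1.5 µM protein to separate fully methylated from hemimethylated DNA. Our protein has one domain, and single domains retain some preference at physiological salt, so no high-salt repeat is planned.

We will fit each titration to a simple binding curve and report both dissociation constants. Because selectivity findings differ among laboratories, the analyst will confirm from these routine curves that the pure duplexes are separated at the working protein concentration.

We will then regress the polarization of the standards on their methylated fraction and inspect the residuals for curvature. Each blend's fraction will be calculated as (mean polarization − intercept)/slope. Confidence intervals will include both replicate and calibration uncertainty, and readings outside the calibrated range will be flagged.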